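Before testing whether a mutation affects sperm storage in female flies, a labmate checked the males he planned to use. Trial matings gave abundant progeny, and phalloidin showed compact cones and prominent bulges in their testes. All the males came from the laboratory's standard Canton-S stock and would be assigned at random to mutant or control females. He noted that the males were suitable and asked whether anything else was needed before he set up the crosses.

These checks are enough, and he can begin.

The same observations would fall short if he were trying to show that a mutant male individualizes its spermatids normally. A mutation can spoil a large share of cysts while the cones still look coordinated and the remaining cysts sustain fertility. Clearing such a genotype requires looking at membranes and leftover cytoplasm by electron microscopy.

In this experiment, only the females carry the mutation. The sperm develop in ordinary wild-type males and finish individualizing before mating, so the genotype under study has no opportunity to affect that process. Random assignment also spreads routine variation among males across both groups. His checks needed only to show that this batch breeds well, and they did.

He should use males of matched age and mating history, confirm each copulation, and count stored sperm at the same intervals after mating in both groups of females. Sectioning the donors' testes would add nothing to that comparison.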